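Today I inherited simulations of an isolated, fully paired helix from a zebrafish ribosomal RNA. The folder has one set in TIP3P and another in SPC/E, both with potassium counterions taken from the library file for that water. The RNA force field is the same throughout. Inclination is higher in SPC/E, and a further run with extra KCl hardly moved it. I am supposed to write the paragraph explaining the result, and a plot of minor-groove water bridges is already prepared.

Two library files means I should compare the potassium entries before writing anything. In one common family, SPC/E's K⁺ has a radius parameter of 1.59 Å and a well depth of 0.43 kcal/mol, while TIP3P's has 1.71 Å and 0.19 kcal/mol. The former gathers more at phosphates and in the major groove, which could compact my helix by screening its backbone. Having equally many ions in the box tells me little about how many touch the RNA.

Does the extra-salt run clear them? No, because inclination plateaus once roughly two-thirds of the RNA charge is compensated, and its level still depends on the ion parameters. The bridge plot can't separate the causes either.

So what I most need is SPC/E with TIP3P's ions and TIP3P with SPC/E's ions, purely as diagnostics, alongside the two originals. I'll give all four the same box size and ion numbers. I'll begin with a microsecond each and run replicates, since I may be resolving only tenths of a degree. Two pairs at each end stay out of the inclination average, and I'll skip end-to-end distance because of fraying.

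Within each water, I'll take inclination with SPC/E's ions minus inclination with TIP3P's ions. The mean of those two differences is my ion effect. Taking that away from the original SPC/E-minus-TIP3P gap leaves my water effect. If the two differences disagree by more than noise, I must report that water and ions interact.

Then I'll histogram each cation's distance to its nearest RNA atom and count the shells bounded by the minima, which should fall near 3.5 and 6.3 Å. I want to see whether binding and inclination both travel with the ion set.

For now, my draft will say that ion parameters are the likely main cause and that water probably contributes. That expectation has narrow support, so my swaps must decide it for this helix. I won't claim that either setup is more realistic, or extend the result to the folded, magnesium-bound ribosome.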